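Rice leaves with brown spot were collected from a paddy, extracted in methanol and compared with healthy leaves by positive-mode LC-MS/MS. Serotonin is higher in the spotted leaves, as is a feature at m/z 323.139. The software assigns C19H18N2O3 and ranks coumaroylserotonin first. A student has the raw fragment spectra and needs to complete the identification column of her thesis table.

Start from the cleavage: a protonated amide yields an acyl ion and a neutral amine, whose masses must total 323.139. Coumaroylserotonin gives 147.044 + 176.095. Transfer one oxygen, 15.995, to the amine and you get 131.049 + 192.090, the same total.

It follows that she must read the acyl ion herself. Library resemblance and rising serotonin can both accompany the second, cinnamoyl, pattern, as happens in beer from Fusarium culmorum-infected barley malt. Rice needs its own check. With 147.044, she should confirm coelution with authentic coumaroylserotonin. With 131.049 instead, she should report a putative oxygenated cinnamoyl-serotonin derivative.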